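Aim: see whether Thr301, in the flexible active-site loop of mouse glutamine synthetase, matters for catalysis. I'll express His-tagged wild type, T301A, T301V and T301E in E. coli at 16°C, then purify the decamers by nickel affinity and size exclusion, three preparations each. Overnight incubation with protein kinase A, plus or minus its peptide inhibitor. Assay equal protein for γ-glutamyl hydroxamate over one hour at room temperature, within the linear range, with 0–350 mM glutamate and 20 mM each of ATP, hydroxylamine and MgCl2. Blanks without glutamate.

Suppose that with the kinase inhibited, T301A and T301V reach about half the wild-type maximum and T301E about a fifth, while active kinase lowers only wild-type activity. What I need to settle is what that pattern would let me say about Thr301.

Comparing mutants at equal protein assumes that each preparation contains similarly intact enzyme and that substrates are near saturation. The hydroxamate assay itself is long established for mammalian glutamine synthetase, and bacterial adenylylation does not regulate the mouse enzyme, so the material suits the method.

The first concern is that the substitutions destabilise the protein. To explain the pattern, about half of each T301A and T301V preparation, and four fifths of T301E, would have to be inactive despite purifying as decamers, or become so overnight. That is possible, but a flexible loop usually contributes little to overall folding, size exclusion removes aggregates and unassembled material, and valine closely matches threonine in size. Similar losses with alanine and valine are more simply explained by removal of the hydroxyl group.

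The second concern is weakened magnesium-ATP binding. Taking a rough wild-type Km of 2 mM, 20 mM gives about 90% saturation. Halving the rate through binding alone would need a Km near 24 mM, and reducing it to a fifth would need about 90 mM. Such shifts are unlikely for these loop substitutions, particularly the conservative ones. The glutamate titration separately distinguishes weaker glutamate binding from a lower maximum, provided the curves plateau.

The pattern would therefore support the conclusion that Thr301 contributes to efficient catalysis but is not essential. Losing its hydroxyl costs about twofold, and introducing a larger, negatively charged side chain costs about fivefold, consistent with an effect on loop positioning or closure rather than an indispensable chemical role. Inhibition of only the wild type by active kinase, prevented by the peptide inhibitor, further indicates that Thr301 is required for inhibition by protein kinase A and is very likely the relevant phosphorylation site, with T301E behaving as a plausible mimic. Stating that the residue is directly phosphorylated would take mass spectrometry or a site-specific antibody.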